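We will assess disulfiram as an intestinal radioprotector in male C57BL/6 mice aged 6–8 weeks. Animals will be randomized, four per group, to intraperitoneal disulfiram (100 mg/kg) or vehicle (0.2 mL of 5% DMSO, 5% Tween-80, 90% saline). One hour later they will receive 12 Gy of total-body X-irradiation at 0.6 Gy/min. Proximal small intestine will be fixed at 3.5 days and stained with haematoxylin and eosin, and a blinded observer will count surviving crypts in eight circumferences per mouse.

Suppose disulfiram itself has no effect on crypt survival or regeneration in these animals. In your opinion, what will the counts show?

At 3.5 days after 12 Gy, most sterilized crypts will have disappeared, while those retaining a clonogenic cell will have formed recognizable regenerating colonies. The sampling precedes the usual time of death from intestinal or marrow failure, so selective loss of animals should not affect the comparison.

The vehicle deserves attention because DMSO scavenges hydroxyl radicals and can protect against radiation. Each injection contains 10 μL, or about 11 mg, which is roughly 0.5 g/kg and would give around 10 mM once distributed in body water. Substantial protection generally requires several grams per kilogram, and the initially high peritoneal concentration will have largely dispersed within the hour. Any protection should therefore be small. Moreover, with disulfiram given in the same vehicle and volume, both groups receive it equally. It could raise both counts slightly, but would not create a difference. It could obscure a real drug effect if it brought survival close to the unirradiated ceiling, which is implausible at this DMSO dose.

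A second possibility is a counting error that fails to cancel. Larger regenerating crypts are more likely to be cut by a section, so a drug that accelerates regrowth can appear to increase survival. Here, however, disulfiram is assumed to alter neither survival nor regeneration, so crypt size and the resulting bias should be alike in both groups.

The counts should therefore show marked and similar crypt depletion in the disulfiram and vehicle groups, with a ratio near one. As a rough estimate, each will retain a few tens of crypts per circumference, against well over a hundred in unirradiated intestine, although the absolute figure depends on dosimetry and scoring criteria. Any gap between the group means should reflect ordinary variation among mice, and the correct reading would be that no radioprotection by disulfiram was detected.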